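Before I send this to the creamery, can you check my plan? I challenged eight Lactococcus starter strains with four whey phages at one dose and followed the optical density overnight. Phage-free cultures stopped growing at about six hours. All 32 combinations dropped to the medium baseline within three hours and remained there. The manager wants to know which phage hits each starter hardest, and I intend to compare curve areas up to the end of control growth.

Go ahead with that endpoint. For each starter, calculate 1 − (infected area/control area) from blank-corrected readings up to its control's plateau, and rank the phages from highest to lowest. Treat differences within replicate scatter as ties.

You would need a full 24-hour integral if you were counting hosts and some phages might lyse only after control growth ended, since those would appear harmless. All your combinations had already lysed halfway through the usual window, so it captures the killing and suits your comparison.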